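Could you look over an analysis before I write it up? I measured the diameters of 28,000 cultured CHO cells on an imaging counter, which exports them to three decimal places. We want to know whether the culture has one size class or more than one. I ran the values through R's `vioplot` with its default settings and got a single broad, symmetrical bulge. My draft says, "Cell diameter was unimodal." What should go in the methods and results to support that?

The usual approach is to count the bulges in a violin, but default `vioplot` can show just one for two equal groups about 2.5 within-group standard deviations (SD) apart. The likely cause is oversmoothing, and having tens of thousands of cells does not protect you. Hold back "unimodal" and work through this plan.

1. Run `diptest::dip.test(x)` on the raw diameters. This matters most, because a small p-value is evidence against unimodality however smooth the violin looks. Heavy rounding can distort the test, but your export should be fine enough.

2. Replot with `DataVisualizations::MDplot`, which needs no tuning. See whether any valley also appears in ggplot2's `geom_violin` or a finely binned histogram.

3. Overlay a Gaussian centred on the median, with SD equal to IQR/1.349. Shoulders or a flattened top suggest a mixture, although they do not prove one.

4. Check each apparent feature against the quantiles, the observed range and D'Agostino's skewness test. Smoothed plots can understate skew or draw density beyond hard limits, and `MDplot` can exaggerate modes, so distrust small ripples.

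5. Find out what you could have detected. Simulate 28,000 values from one Gaussian group, and from two groups separated by 2 to 3 SD. Apply the same plotting functions, and repeat the dip test about 100 times per setting. The rough limits given here rest on large, equal Gaussian groups and particular software versions, so expect a minority size class to need wider separation.

In the paper, name the test and the plotting function. If they support two modes, report two. If the checks find nothing, write "no evidence of multimodality" and give the separation you could have detected. Even then, avoid claiming one population, since two equal Gaussian groups less than 2 SD apart really do form a single peak.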